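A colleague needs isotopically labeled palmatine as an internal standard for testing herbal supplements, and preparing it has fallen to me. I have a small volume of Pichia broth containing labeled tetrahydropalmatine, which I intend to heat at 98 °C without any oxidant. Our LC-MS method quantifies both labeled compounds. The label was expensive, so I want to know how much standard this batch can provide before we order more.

The costliest thing I could do is harvest as soon as the precursor peak fades. That peak goes at the first step of a four-electron oxidation, and the material probably lingers in partly oxidized forms. Stopping at four hours instead of 36 could leave me with only about a quarter of the palmatine, and I would discard recoverable label believing it had decomposed.

First I will measure molar precursor, S0, and palmatine, P0, in the unheated broth. Then I will heat small capped replicates with matching headspace and measure both again, as S and P, after 4, 12, 24, 36 and 48 hours. The quantity S0 − S − (P − P0) stays on my books as possible product until P stops climbing beyond replicate scatter across widely spaced samples.

At that point, (P − P0)/S0 gives my net yield. Roughly a third to 80% is only a loose guide, since the evidence is narrow and may not carry over to Pichia. I will treat the remaining broth in identical vials at the same fill, so that my measured timing still applies.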